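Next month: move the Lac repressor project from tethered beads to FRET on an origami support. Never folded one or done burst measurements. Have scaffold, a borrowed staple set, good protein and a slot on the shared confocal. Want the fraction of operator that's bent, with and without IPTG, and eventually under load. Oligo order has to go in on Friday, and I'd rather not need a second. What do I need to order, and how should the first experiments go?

Check the borrowed staples against their design file and your scaffold first, ideally using a force clamp design. Then order:

- Get HPLC-purified operator strands with attachment overhangs and ATTO 550 and ATTO 647N just outside the footprint. Model the distances first, since flanking dyes may give little FRET.
- Add unlabelled versions and a labelled scrambled operator.
- Include slack and loaded staple variants now, plus biotinylated staples.

Start with the free duplex at 50 to 100 pM, titrating 1 to 100 nM repressor, then adding 1 mM IPTG. Meanwhile, fold 10 nM scaffold with tenfold excess staples, screening 10 to 20 mM magnesium, and gel purify. Repeat on slack origami, collecting 5,000 bursts per condition with alternating excitation, and take the bent fraction from the areas of the peaks located on the duplex. If a middle population needs both protein and origami, and stays constant across loads and sequences, it's probably background, so fit it with a fixed area and exclude it. Passivate with BSA, or your sample will vanish onto the glass.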